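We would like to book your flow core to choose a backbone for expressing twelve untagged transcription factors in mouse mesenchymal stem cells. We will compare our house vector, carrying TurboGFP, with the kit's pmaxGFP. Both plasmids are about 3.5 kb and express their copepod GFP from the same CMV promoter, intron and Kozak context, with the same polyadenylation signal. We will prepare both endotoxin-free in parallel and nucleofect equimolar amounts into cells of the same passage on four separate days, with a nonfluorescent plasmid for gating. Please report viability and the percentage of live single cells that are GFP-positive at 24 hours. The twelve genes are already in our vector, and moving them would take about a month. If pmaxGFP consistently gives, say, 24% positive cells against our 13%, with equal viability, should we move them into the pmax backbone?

A consistent 24% against 13% over four days would be hard to blame on handling. Parallel endotoxin-free preparations, equimolar doses of similarly sized plasmids and matched passages remove the usual reasons for unequal delivery. Equal viability also argues against one plasmid killing the cells that received it. I would believe the difference, but would it carry over to your transcription factors?

Our cytometer calls a cell positive only when it holds enough fluorescent protein to cross the gate. After the plasmid arrives and is transcribed, the message has to be translated, and the protein has to fold, mature and escape degradation until we measure it. Your promoter, intron, Kozak context and polyadenylation signal match, but your reporters are different versions of copepod GFP. Even close relatives can differ in codon usage, solubility or terminal residues that affect how quickly the cell destroys them. I cannot tell from their names how large that effect would be in your cells.

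It could be large enough, because expression after nucleofection spans a wide range, often with many cells near background. If TurboGFP accumulates less well, cells carrying just as much plasmid will fall below the gate, and 24% could become 13% with identical delivery and transcription. The nonfluorescent control cannot reveal those cells, and lower intensity would not distinguish a weaker reporter from a weaker vector.

The remaining backbone sequences could matter too, for example through their CpG content. However, your comparison changes backbone and reporter together, and recloning leaves the reporter behind. You could spend a month pursuing an advantage that you cut out in the first step.

I would not move the twelve genes on that result. Put the exact pmaxGFP coding sequence into your house vector, and book the same four days to compare that construct with pmaxGFP. If the gap closes, which I think somewhat more likely given the shared expression elements, keep your vector. If it persists, you have a sound reason to spend the month.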